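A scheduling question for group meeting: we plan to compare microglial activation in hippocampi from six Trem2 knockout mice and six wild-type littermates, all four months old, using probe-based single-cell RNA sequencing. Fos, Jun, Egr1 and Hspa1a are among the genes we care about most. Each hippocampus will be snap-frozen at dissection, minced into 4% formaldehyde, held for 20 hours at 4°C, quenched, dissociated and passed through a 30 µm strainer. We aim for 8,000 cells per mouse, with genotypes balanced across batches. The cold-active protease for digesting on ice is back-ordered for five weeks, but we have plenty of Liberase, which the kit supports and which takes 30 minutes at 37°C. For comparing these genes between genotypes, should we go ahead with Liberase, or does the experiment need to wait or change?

We have good reason to hesitate over 37°C, because Fos, Jun, Egr1 and Hspa1a are just the genes that live microglia switch on during warm digestion. If Trem2 loss changed that response, we could get a convincing genotype difference created entirely in the tube, and balanced batches would not save us.

For that to happen, though, the cells must be able to transcribe when they meet the enzyme, so let us follow the tissue in order. It is snap-frozen at dissection, minced into 4% formaldehyde and fixed for 20 hours before any digestion. By then the cells are dead and their transcriptional machinery is crosslinked. Quenching removes leftover formaldehyde but does not revive them. Could the centres of the pieces escape fixation? That is implausible for minced mouse hippocampus over 20 hours. Any brief response during dissection or thawing would come before the protease, so waiting for a different one would not remove it.

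Next we can ask whether warmth damages what is already there. Half an hour at 37°C is far too mild to reverse crosslinks extensively, and probe-based detection reads short stretches of RNA and tolerates some fragmentation. The kit also supports Liberase. Digestion might release some cell types more readily than others, but we are comparing expression within microglia from identically treated tissue, and we have no reason to think a cold protease would recover fixed microglia better. Microglia will be a minority of our 8,000 cells per mouse with either enzyme, so that does not favour waiting either.

Even a side-by-side enzyme trial would cost us five weeks to test a mechanism that fixation has already shut down. We can be highly confident that the warm step will not induce these genes, and we should go ahead with Liberase as planned.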